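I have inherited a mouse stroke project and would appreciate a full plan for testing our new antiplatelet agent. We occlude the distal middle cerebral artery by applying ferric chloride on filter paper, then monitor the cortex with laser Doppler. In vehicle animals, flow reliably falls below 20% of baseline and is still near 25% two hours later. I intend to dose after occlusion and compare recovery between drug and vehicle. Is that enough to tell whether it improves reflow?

The standard approach is to compare baseline-normalized flow between drug and vehicle, and its weakness is that it can miss a benefit when controls recover by themselves. That happens with bare nylon filaments, whose withdrawal removes a largely mechanical block, and it is the reason for coating them with collagen. Your ferric chloride injury already makes a thrombus, and your controls stay poorly perfused. The weakness therefore does not apply, and you can proceed as intended.

1. Choose the primary outcome beforehand, such as mean flow during the final ten minutes of your two-hour recording. Set group sizes from your vehicle variance and the smallest gain that would matter.
2. Randomize the mice and code the syringes so that the surgeon and analyst are blinded.
3. Keep anesthesia and body temperature consistent, provide approved analgesia, and record a stable baseline with the probe fixed in place.
4. Use your established ferric chloride concentration, paper size and exposure time in every animal. Confirm that flow falls below 20% before dosing.
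5. Give drug or vehicle at a fixed interval after occlusion. Continue recording, and convert each reading to 100 × signal / preocclusion baseline.
6. Exclude failed occlusions and surgical vessel perforations under rules written in advance. Never remove a mouse merely because flow stays low, since that is what you are measuring. Report deaths and bleeding by group.
7. Estimate the difference between groups with a confidence interval, counting each mouse once.
8. At 48 hours, score neurological function and measure infarct volume with correction for swelling, to see whether any extra flow protected the brain.

If the interval rules out a worthwhile gain, accept that the agent did not usefully improve reflow at this dose and timing in this model. There was ample room for improvement to show.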